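A size-exclusion column is meant to tell you how big a protein assembly is, from when it emerges. But compact assemblies, and those that come apart on the way, emerge late. A hexamer can thus appear at a tetramer's position and be happily recorded as one.

Capillary electrophoresis is meant to tell you how much cargo lies outside lipid nanoparticles. Under conditions that suit mRNA, however, loose plasmid travels with the particles, and their joint peak exaggerates the loose DNA. You have to change the running conditions. Both methods trust an arrival time that different objects can share.

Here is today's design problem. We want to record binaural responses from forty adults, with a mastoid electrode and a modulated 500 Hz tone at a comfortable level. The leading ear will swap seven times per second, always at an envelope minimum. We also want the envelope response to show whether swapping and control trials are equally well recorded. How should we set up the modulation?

Frequency will be our only label for that response, just as time was theirs, and contributions with the same label can't be told apart. Swapping at minima makes the modulation rate a multiple of seven. But the brain's response to swapping has harmonics at multiples of seven too. Choose 42 Hz, and the sixth accompanies the envelope response as the particles accompany the plasmid.

From isolated phase changes you might predict suppression. Periodic ones tend instead to enlarge the peak near 40 Hz, probably because of that harmonic, so good controls could look inferior.

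The chemists can pull their peaks apart. We can't, however long the epoch, because the frequencies are identical. We can, though, move to around 80 Hz, where the harmonics have died down. Modulate at 84 Hz, swapping every twelfth cycle, and interleave controls with equal jumps, identical in both ears. Then inspect 77 and 91 Hz in a pilot. Both should stay near the noise floor.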